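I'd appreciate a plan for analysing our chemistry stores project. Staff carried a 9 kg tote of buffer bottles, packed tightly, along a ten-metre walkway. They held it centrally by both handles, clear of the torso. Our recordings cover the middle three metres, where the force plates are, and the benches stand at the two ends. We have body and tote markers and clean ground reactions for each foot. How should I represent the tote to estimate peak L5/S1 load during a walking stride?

The usual first choice is to split the tote's weight and inertial force equally between the hands, and that is what I would do.

That calculation becomes unreliable when a bench takes part of the weight. In the first and last quarters of a lift between surfaces, it can raise spinal peaks by up to roughly 25% and move them towards pickup or placement. Those peaks call for measured hand forces or a look at the maximum pelvis residual, because whole-phase averages may miss the fault. Your recordings begin and end several metres from either bench, so the hands support the entire tote in every frame. You can proceed normally.

1. Scale the body model to each participant and calculate joint motion from the markers. Select strides with complete ground reactions.
2. Filter the tote's trajectory and differentiate it twice to obtain its acceleration, a.
3. Apply F = −(m/2)(a − g) to each hand, with m equal to 9 kg and g the downward gravity vector. At zero acceleration, you should get about 44 N downward per hand. Do not also add the tote's mass to the model.
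4. Run inverse dynamics with the measured ground reactions, followed by your usual joint load calculation.
5. As in any such analysis, review the vertical pelvis residual, the extra force required to balance the model. Its peak should be within 5% of peak net external force, and its root-mean-square within 5% of that force's root-mean-square. Mass-based forces appear adequate for symmetric carrying, but reports from different groups vary, and this lets you check your own data.
6. Take the highest L5/S1 load from each whole stride and summarise it by participant. There is no reason to discount the beginning or end of a stride.

Report the result as the estimated peak load during symmetric carrying. Your existing recordings are sufficient for that question.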